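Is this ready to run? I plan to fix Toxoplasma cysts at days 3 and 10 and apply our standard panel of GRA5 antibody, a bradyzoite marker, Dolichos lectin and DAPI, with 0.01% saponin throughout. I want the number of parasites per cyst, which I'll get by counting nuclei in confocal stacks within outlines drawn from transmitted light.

Best answer: Long detergent exposure across different ages is worth checking, because a treatment that opens samples can wash out loosely held components unequally. Your older cysts may well lose peripheral GRA5, which can look like movement inward. Someone locating GRA5 would need a 10-minute saponin pulse and detergent-free staining, plus more strongly permeabilized coverslips for young walls.

However, that loss can spoil a result only if GRA5 feeds into it. Your boundaries come from transmitted light and your counts from DNA, so a missing rim changes neither. Run the panel as written, keep the saponin in, and count nuclei through the full depth of each cyst.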